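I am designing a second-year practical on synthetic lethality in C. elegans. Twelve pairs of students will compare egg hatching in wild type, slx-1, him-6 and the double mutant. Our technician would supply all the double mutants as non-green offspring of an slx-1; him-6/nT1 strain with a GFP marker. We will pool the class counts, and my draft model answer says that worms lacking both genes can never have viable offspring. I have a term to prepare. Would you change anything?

Yes, I would add a second source of double mutants. Your class should get its zero, but the model answer is wrong. When slx-1; him-6 mothers come from an hT2 stock, something like 15–20% of their eggs hatch, and the line can be maintained. Pooling twelve sets of nT1-derived counts would just make students more confident in the error.

Use the term to outcross both mutations at least four times and construct slx-1/hT2; him-6 with GFP-marked hT2. Check beforehand that its homozygotes propagate for several generations, and confirm this with a second him-6 allele.

For the class, supply non-green daughters of green mothers from both stocks, because hatching becomes variable in later homozygous generations. Have each pair score a whole brood from each source alongside the controls, pool by stock, and keep hatchlings to see them breed.

Ask students to name the balancer beside every result and explain why complete lethality needs a zero from two derivations. Change the model answer to "combining the mutations sharply reduces viability, with no survivors from the nT1 stock", and teach with both strains.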